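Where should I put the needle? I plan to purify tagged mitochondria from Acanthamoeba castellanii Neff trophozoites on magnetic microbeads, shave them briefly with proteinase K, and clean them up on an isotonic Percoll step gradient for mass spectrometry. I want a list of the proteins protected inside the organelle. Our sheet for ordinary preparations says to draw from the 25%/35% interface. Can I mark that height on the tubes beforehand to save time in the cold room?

Best answer: A band forms where particles meet a layer denser than they are, so a slight density change can move it a whole step. That happens with your preparation. Untreated mitochondria stop at 25%/35%, but after brief proteinase K treatment the main band of bead-purified ones lies at 35%/50%. A needle at your mark would miss it.

Although shaving removes protein, banding depends on mass per volume. Digestion may release buoyant membranes from other organelles, or the treatment may make the mitochondria themselves denser.

Give the band something to land on. Pour 2 mL of 50% Percoll, then 2 mL of 35% and 4 mL of 25%, each with sucrose at a final 0.28 M. Load the quenched, washed sample and run a swinging-bucket rotor at about 42,000 g for 60 minutes at 4 °C.

A low position is no reason to discard the material, as both membranes of these shifted mitochondria look intact by electron microscopy. Find the main band before the needle goes in, and plan on drawing about 2 mL from 35%/50%.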